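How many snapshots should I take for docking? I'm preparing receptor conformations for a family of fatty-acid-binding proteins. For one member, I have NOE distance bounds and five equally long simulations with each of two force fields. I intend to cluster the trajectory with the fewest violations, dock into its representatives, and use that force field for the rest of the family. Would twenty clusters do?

NOEs arise from many molecules in different conformations, so picking one trajectory may discard shapes you need. Before clustering, pool each force field's five runs: R = ⟨r^−p⟩^(−1/p) over all frames, with p = 3, or 6 if runs greatly outlast tumbling. Compare the mean of max(0, R − bound). Recheck assignments wherever large violations share a residue, since that alone can switch your choice. Then cluster the better-fitting pool.

Its advantage may not transfer to relatives. Establishing that takes many proteins, several metrics and a mixed-effects model treating protein as random.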